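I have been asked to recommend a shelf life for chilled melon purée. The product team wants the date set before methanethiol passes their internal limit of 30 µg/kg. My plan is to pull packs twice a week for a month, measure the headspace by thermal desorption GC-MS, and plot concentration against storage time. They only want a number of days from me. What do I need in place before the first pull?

My date depends on seeing the curve cross 30 µg/kg. A sampler blind to methanethiol would give me a flat line, and I would wrongly approve the whole month.

I would normally reach for our steel-cored HiSorb probes, but in spiked mango purée they can miss this compound at ten times our limit. A thin-film SPME device with one glass-jacketed PDMS stir bar gets down to about 5 µg/kg. Findings vary from lab to lab, and I am dealing with native thiol in melon, so I need my own check.

I'll compare both samplers in triplicate on melon that is unspiked or spiked with only methanethiol at 10 and 100 µg/kg. Each sealed 20 mL vial gets 3 g plus internal standard, with the sampler hanging above it for 150 minutes at 40 °C. The probe is acceptable if it recovers the thiol without extra polysulfides.

I'll plan around the film and bar, calibrate in melon from 5 to 100 µg/kg, and start the storage clock only after confirming spike recovery.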